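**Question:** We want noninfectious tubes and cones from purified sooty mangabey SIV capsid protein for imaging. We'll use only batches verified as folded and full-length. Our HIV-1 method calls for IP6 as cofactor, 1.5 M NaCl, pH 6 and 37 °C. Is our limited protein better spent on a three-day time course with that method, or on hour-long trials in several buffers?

**Best answer:** Damaged protein is the usual fear, but your batch checks address that. Look instead at what the time course holds constant in enormous excess. Such ingredients can restrain a process through effects that would vanish at low doses. Sorbitol, used as an inert osmotic filler, slows the contractions of isolated lymph vessels, possibly through its metabolism.

If your salt is similarly unhelpful, waiting will just consume protein. The closely related HIV-2 protein can sit for days in up to 3 M NaCl with IP6 without assembling, whereas 1 M glutamate takes minutes. That finding is unexplained and not universal, so test whether it extends to yours.

Choose the short trials. Compare 1 M NaCl with 1 M potassium glutamate, using 200 µM protein and 1 mM IP6, and judge by microscopy. Begin at pH 7.0, since acid shifts HIV-2 from cones and tubes to spheres.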